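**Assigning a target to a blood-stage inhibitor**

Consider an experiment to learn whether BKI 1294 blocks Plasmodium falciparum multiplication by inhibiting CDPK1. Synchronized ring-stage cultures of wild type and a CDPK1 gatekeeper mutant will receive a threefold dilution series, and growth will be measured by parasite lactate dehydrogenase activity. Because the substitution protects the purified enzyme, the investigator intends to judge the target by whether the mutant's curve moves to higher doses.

Expect the mutant parasites to be slightly more sensitive. Their enzyme resists the drug but works at about half the normal rate, even though the cultures multiply normally. The lines thus differ in more than drug binding, and missing resistance cannot settle the question.

Quantify the defect by comparing phosphorylation of a separate substrate at equal enzyme amounts. Run two independently derived mutant clones against wild type, include an unrelated drug to reveal general sensitization, and measure CDPK1 inhibition in treated cultures. Leave the target unassigned until these results are in hand.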